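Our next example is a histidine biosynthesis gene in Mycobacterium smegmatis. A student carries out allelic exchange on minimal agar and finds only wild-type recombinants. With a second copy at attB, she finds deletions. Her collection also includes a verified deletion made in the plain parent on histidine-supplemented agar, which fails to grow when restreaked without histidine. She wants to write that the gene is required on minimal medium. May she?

A hasty objection would send her off to do an experiment she does not need. We worry when a deletion exists only in a merodiploid, because a mutant that is hard to isolate may still grow perfectly well. In that case we try swapping the integrated copy for an empty vector.

But look at what she has in her collection. It is a true null, already purified, and it fails on minimal agar with neither sucrose nor competitors present. She has observed the growth requirement directly. So yes, she may write her sentence.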